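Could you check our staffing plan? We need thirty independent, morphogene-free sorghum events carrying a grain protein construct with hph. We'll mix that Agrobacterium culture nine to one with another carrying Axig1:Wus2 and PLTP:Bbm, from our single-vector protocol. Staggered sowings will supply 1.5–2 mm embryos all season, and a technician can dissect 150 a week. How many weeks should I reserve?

Most people would worry about running out of embryos at the right stage, but your staggered sowings cover that. I'd look at the component whose job has changed between protocols. It used to supply the cell it sat in, and now has to supply the surrounding cells too. A modest source can manage the first task and fail at the second.

Your grain protein construct must regenerate from cells that have no Wus2, using protein from adjacent ones. With the weak Axig1 promoter, you may get no trait-bearing plants however many weeks you reserve. Low expression is the probable explanation, although it hasn't been isolated from other vector differences.

Change the morphogene vector first, to one in which the strong PLTP promoter drives both Wus2 and Bbm. Having it on Bbm alone appears insufficient. Then assume about ten independent, morphogene-free events per hundred embryos. Thirty events need 300 embryos, and a twofold margin makes 600, or four weeks of dissection. Update that from your first batches, discarding escapes and morphogene carriers by PCR, and using T-DNA junctions to distinguish plants from the same embryo.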